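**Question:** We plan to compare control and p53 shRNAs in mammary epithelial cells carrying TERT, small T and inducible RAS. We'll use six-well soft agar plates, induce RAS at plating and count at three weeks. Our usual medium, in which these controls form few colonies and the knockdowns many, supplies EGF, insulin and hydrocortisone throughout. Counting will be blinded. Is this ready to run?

**Best answer:** I paused over the uninterrupted feeding, because a safeguard that responds to hardship can seem useless in cells that want for nothing. In this cell system, those three supplements can let p53-intact controls grow so well that knockdown adds little. Withholding them for the first three days, with RAS induced, is then the fix.

But that problem requires a high control background, and you say your controls form few colonies in this very medium. Your lines already separate, so withdrawal is unnecessary. Keep complete medium throughout, feed with fresh inducer every two to three days, and count as planned.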